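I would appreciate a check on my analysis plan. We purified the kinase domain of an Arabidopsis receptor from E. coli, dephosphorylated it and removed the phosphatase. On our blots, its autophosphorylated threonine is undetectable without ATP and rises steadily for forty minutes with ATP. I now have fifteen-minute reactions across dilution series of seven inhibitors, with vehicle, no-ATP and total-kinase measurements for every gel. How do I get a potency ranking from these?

A quick ranking from raw band intensities would confuse loading and exposure differences with potency. Routine normalisation will handle that, and your protein preparation is suitable.

Dephosphorylated kinase fails in these assays when the site can be modified only during folding. DYRK1A Ser97 behaves that way, which is why it calls for a Tyr319 phosphomimetic expressed at around 6 °C. Your mature kinase steadily rephosphorylates its threonine, and your fifteen-minute endpoint falls within that rise. You can therefore analyse the data you have.

1. Check that the bands are unsaturated, and divide each phosphothreonine signal by its total-kinase signal.
2. Using controls from the same gel, calculate (inhibitor − no-ATP)/(vehicle − no-ATP).
3. Fit each series with a four-parameter logistic curve, checking that the doses cover both plateaus.
4. Rank by IC50, and use independent repeats to decide whether neighbouring compounds really differ.

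Give the ATP concentration and reaction time with the ranking. For any compound that never reaches half inhibition, report the IC50 as above the highest dose.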